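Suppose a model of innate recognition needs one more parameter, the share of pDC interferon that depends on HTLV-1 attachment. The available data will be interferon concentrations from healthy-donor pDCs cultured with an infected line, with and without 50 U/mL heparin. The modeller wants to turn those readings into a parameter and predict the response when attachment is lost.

The natural first calculation is f = 1 − H/U, where H is interferon with heparin and U is interferon without it.

To see what this assumes, write U = D + R, the attachment-dependent output plus the remainder. If heparin removes D and changes nothing else, H = R and f = D/U. More generally, let it remove a fraction b of D and scale the remaining output by g. Then H = g[(1 − b)D + R], and one ratio cannot separate these unknowns.

At this dose, heparin actually increases interferon and cell contacts, making f negative, while transmission does not detectably change. The cause is unresolved, and the evidence apparently covers one line.

Therefore, measure H/U within each donor using your line, and assay transmission to reporter T cells separately. Include the envelope's receptor-binding domain as a known inhibitor in both. Test each reagent on TLR7 agonist responses to look for direct effects on pDCs.

A reagent qualifies as a sensing block only when interferon falls and the agonist response holds. Unless heparin passes, leave its ratio out of the model.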